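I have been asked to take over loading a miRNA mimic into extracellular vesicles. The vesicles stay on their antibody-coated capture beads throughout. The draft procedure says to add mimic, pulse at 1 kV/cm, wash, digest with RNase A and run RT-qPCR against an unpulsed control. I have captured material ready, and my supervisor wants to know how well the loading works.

What else could hold RNA in that tube? The beads could, and adsorbed mimic partly withstands both washing and RNase. That would raise both readings and bury the difference I need. I should therefore occupy those surfaces first, with 25 µg/mL poly(A) carrier RNA for 5 minutes, and only then add mimic.

Once background is down, I will try 3 kV/cm alongside 0 and 1, because the customary field may underload. These values come from a single system, so I will check that blocking actually lowers my unpulsed signal.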